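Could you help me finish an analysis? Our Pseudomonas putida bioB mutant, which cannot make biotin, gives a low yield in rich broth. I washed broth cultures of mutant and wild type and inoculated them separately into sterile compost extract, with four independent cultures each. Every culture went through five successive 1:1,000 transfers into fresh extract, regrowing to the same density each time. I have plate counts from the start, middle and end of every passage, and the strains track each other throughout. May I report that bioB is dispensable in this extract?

Yes, that is the right reading. Normal growth of a vitamin mutant can mislead when an assay covers only a few doublings, because washed cells keep their internal cofactor and reuse it. A starting content Q lasts about log2(Q/Qmin) doublings, where Qmin is the minimum the cell needs.

Your transfers settle that question. Each regrowth takes log2(1,000), or about ten, doublings, so five amount to about fifty. The original biotin has been diluted roughly 10^15-fold, and no cell could store enough to cover that. You have no need for a biotin-limited preculture, so go ahead with the ordinary analysis.

1. Calculate doublings for every culture and passage as log2(final count/initial count), and add them up for each culture.
2. Compare the strains at the middle time points as well. A slower strain can reach the same final density, so these counts tell you more about pace.
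3. Report the difference between strains with a confidence interval. Your replicates are the four independent cultures, since successive passages are repeated measurements of each one.
4. Do the usual identity check at the end of a serial passage. Confirm the deletion by PCR in the final mutant populations to exclude a mix-up with wild type.
5. State the preculture medium, how the extract was prepared, the transfer schedule and the total number of generations.

You can then write that bioB is dispensable for multiplication in this compost extract over about fifty generations. Keep the claim to that gene and that material. If you want to know why it is dispensable, the natural next step is to measure the biotin available in the extract.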